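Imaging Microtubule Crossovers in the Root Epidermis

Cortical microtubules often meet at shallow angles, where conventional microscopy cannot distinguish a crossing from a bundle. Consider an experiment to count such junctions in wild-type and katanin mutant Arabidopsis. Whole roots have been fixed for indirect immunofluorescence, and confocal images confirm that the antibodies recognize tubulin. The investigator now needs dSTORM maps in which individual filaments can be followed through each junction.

Success depends chiefly on using very little fluorescent secondary. Conventional concentrations of 1-10 µg/mL can obliterate the reconstruction, since illumination beyond the wall excites defocused dye and crowded emitters overlap. Maintain the primary near 1 µg/mL and step the secondary down through 0.4, 0.1, 0.04 and 0.02 µg/mL. Select the most precise condition in which filaments remain continuous, anticipating roughly 0.04-0.1 µg/mL. Agreement among laboratories is incomplete, so check background and continuity with your own antibodies before counting junctions.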